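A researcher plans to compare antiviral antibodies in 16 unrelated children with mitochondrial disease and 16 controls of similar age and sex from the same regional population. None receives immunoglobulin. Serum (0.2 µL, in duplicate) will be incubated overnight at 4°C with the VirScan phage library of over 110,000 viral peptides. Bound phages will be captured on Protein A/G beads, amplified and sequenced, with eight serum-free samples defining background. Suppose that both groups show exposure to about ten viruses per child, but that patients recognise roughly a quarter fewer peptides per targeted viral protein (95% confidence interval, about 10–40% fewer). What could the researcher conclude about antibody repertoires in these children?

I first want to know what differs between these groups besides mitochondrial disease. HLA class II type comes to mind, because it shapes T-cell help and can influence which peptides antibodies recognise. With 16 children per group, allele frequencies won't match exactly. But these children are unrelated and come from one population, and each carries several class II molecules. An allele tends to favour some epitopes and disfavour others, so its effects should largely average out over many proteins from about ten viruses. To explain a quarter fewer peptides overall, I would need a strong imbalance in alleles that suppress responses broadly. That seems unlikely, and ordinary chance variation between children is already reflected in the confidence interval.

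Then I wonder whether equal serum volumes make a fair comparison. The serum-free samples define background binding, but they don't correct for antibody concentration. If patients have less IgG, or lower specific titres, weak responses could fall below the hit threshold. Similar virus counts argue against a gross failure of antibody production or capture, although they are less sensitive than peptide counts to a modest drop. Still, less detectable antibody per volume of serum would be a real difference in these children. It affects the explanation for the finding, and measuring total IgG would help with that. Since none receives immunoglobulin, donor antibodies aren't obscuring the comparison.

I would conclude that these children with mitochondrial disease have a narrower detectable antiviral antibody repertoire than the controls, despite serological evidence of exposure to a similar number of viruses. The best estimate is about a quarter fewer peptides per targeted protein, with anything from a modest 10% to a substantial 40% reduction compatible with the data. This applies to the mainly linear epitopes that VirScan displays, and it doesn't by itself establish a B-cell-intrinsic defect or poorer protection against infection.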